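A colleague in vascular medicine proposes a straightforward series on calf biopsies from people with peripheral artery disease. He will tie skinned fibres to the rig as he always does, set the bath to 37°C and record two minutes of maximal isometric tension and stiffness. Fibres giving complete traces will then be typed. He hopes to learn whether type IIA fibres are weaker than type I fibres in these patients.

Adopt the entire fixed-end protocol, and pilot it with about 20 IIA fibres. It carries type I and IIA fibres from healthy older vastus lateralis through roughly three minutes of maximal activation at 37°C, with about 95% usable, although tolerance in diseased muscle is unsettled. With other protocols IIA fibres can deteriorate when warm, and typing only survivors would conceal that.

He should clip at glutaraldehyde-fixed points 1–2 mm apart and set 2.65 µm sarcomeres. Activate first at 15°C, relax, reset length, warm over 1–2 minutes, re-zero and reactivate. Precede both contractions with 30 seconds at pCa 8 (0.5 mM EGTA). Activate at pCa 4.5, pH 7.0 and ionic strength 175 mEq, using creatine kinase and, in mM, 20 BES, 15 creatine phosphate, 5 each of ATP, EGTA and phosphate, and 1 each of dithiothreitol and free magnesium. Keep oscillations to 0.05% of length.

Type every fibre by SDS-PAGE, counting poor fits or tension losses above 10% as failures. Three or more IIA failures call for reviewing preparation, then trying oversampling, shorter activation or cooling. Plan on two or fewer, and with that result proceed at 37°C.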